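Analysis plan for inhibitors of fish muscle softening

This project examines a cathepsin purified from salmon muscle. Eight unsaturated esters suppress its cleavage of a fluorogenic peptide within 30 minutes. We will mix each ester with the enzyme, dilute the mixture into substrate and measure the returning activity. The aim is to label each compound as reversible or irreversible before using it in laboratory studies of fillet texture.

Every ester will be tested after both 1 and 12 hours of preincubation before it receives a label. The progress curves will not set the timing, because mild electrophiles can fully inhibit an enzyme hours before the inhibition becomes permanent.

Mixtures of 100 nM enzyme and 500 nM ester will be diluted 100-fold into substrate at about five times Km. Recovery will be the final rate divided by that of a vehicle control held equally long, which corrects for spontaneous activity loss. Reversible and irreversible reference inhibitors will accompany both durations.

The primary outcome is the change in recovery. Substantial, stable values will be classed as reversible over 12 hours, values declining towards zero as provisional slow inactivation, and negligible values throughout as irreversible on that timescale. Because tight reversible binding can also suppress recovery, low values will prompt checks for upward curvature and for stable adducts by native mass spectrometry.

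The 12-hour duration is unvalidated for this enzyme. We will verify enzyme and ester stability and extend sampling wherever recovery is still declining.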